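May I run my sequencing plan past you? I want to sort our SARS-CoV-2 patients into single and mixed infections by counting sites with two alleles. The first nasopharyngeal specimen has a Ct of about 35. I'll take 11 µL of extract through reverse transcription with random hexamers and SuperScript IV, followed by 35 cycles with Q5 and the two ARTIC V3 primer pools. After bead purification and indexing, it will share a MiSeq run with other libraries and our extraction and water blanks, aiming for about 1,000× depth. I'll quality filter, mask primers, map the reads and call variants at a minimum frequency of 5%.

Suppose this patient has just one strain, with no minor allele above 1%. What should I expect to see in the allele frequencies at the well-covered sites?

Let's start with how many molecules those 1,000 reads represent. At Ct 35, we have roughly tens to a hundred or so genome copies in 11 µL, depending on the assay. After incomplete reverse transcription and splitting between two pools, each amplicon may start from only a handful to a few tens of cDNAs. Our 5% cutoff assumes that any one error is diluted among many templates, which holds for a high-load specimen but fails here.

If we start an amplicon from ten molecules and one carries a reverse transcription error, that error appears in about 10% of reads. With three molecules, it appears in about a third. Is that frequent enough to matter? At a rough error rate of one per 10,000 to 100,000 bases, ten copies across 30,000 bases give about 3 to 30 such sites. Q5 adds fewer errors but faithfully copies these, and they pass quality filters because the bases really are in the DNA.

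Would our blanks cancel this? They can reveal contamination, which also matters more at low input, but they contain no viral template to miscopy and could be perfectly clean. Nor will the error be equal across patients, since weaker specimens will tend to show more two-allele sites.

So we should expect most well-covered positions to be nearly pure, but with a scattering of false minor alleles above 5%, plausibly several to dozens. Some may reach 20 to 50%, an occasional one may alter the consensus, and some amplicons will drop out. Counting sites could easily label this single infection as mixed, and more depth will not help. We should run two independent reverse transcriptions from the extract and keep only alleles found in both at similar frequencies. Ideally, we would classify only specimens with roughly 1,000 input copies or more, require lineage-consistent alleles for a mixture, and otherwise report this one as indeterminate.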